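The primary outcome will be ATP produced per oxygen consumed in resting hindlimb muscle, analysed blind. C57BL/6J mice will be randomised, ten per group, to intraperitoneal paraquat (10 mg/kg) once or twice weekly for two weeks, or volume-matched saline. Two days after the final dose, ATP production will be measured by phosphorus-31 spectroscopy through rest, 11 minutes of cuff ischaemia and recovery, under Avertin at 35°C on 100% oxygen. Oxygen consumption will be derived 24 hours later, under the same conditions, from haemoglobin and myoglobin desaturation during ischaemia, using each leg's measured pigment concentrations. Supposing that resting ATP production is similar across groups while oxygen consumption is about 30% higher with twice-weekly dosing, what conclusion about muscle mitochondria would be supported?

Unchanged ATP production divided by 1.3 times the oxygen consumption gives me about 23% less ATP per oxygen. Could paraquat's effects on the lungs or heart produce that artificially? Once the cuff closes, delivery stops, and desaturation reflects local consumption of trapped oxygen. Poorer delivery would shrink the starting store without steepening its decline, and measuring each leg's pigments accounts for differences in their amounts.

I also want to check what runs out. Roughly, resting muscle uses 10 µM ATP and 2 µM oxygen per second. A store of 100 to 300 µM oxygen lasts a minute or two, allowing an early slope before respiration becomes oxygen-limited. The remaining nine minutes or so consume about 5 mM of perhaps 30 mM phosphocreatine, so that reserve comfortably lasts.

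Dissolved oxygen is invisible to the pigments and could contribute some tens of micromolar on 100% oxygen. That can bias absolute rates, but any excess is largely used before the main desaturation, and all groups breathe the same gas. To explain this result, it would have to hide nearly a quarter of consumption in controls alone, which seems unlikely. Similar starting saturations would reinforce that.

I would conclude that twice-weekly paraquat lowers the coupling efficiency of resting muscle mitochondria in vivo by roughly a quarter, so they use more oxygen to meet the same ATP demand. Increased proton leak is a plausible cause, although these measurements neither identify the mechanism nor show reduced maximal ATP capacity.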